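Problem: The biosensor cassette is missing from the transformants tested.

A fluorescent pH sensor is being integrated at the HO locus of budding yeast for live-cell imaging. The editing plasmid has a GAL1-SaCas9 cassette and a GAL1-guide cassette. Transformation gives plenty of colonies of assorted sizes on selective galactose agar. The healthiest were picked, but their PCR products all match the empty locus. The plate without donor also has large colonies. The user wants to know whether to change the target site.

Likely cause: Picking the healthiest colonies may have selected for rearranged plasmids. The two GAL1 promoters can recombine, probably removing part of the editing system but leaving the marker. Those cells outgrow neighbors that are still making nuclease and repairing breaks, even when the insert costs nothing. They can also appear without donor, so that control does not establish that the guide is inactive.

Remedy: Screen the small colonies before redesigning anything.

1. Confirm both GAL1 copies on the map.
2. Use uncrowded selective galactose plates grown for four to five days at 30°C.
3. Pick eight to twelve small colonies, noting their size before restreaking. Add several large ones if the vector is untested, because the advantage needs measuring for each construct.
4. Amplify with primers beyond the donor arms and sequence only clean positives.
5. Use the edited fraction p among small colonies to plan further picks. Screening ln(0.05)/ln(1 − p), rounded up, gives a 95% chance of at least one positive. For p = 0.3, that means nine.
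6. Cure the plasmid and check growth against the parent.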